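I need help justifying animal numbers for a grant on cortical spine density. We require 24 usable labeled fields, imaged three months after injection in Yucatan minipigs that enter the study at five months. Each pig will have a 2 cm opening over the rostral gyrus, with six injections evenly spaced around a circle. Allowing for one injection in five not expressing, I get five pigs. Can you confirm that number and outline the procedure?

The usual calculation multiplies injections by expression rate, but it assumes that every site remains visible. In growing Yucatans, skull remodeling covers the lateral cortex of the opening within 1–3.5 months. Roughly half of your circle is therefore at risk, however well it expresses. Medial cortex stays accessible, so fix the layout before counting pigs.

1. Draw a front-to-back row within the medial half, allowing for the objective and avoiding the sagittal sinus and its veins. Place the craniotomy so that your target falls on that row, and count how many distinct sites fit.
2. Calculate pigs = required fields ÷ (sites per pig × fraction accessible × fraction expressing). If four sites fit and all stay accessible, 24 ÷ (4 × 1 × 0.8) rounds up to eight. Treat that as a minimum, and remember that fields within a pig are not independent replicates.
3. During surgery, use 30–45 degrees of head-up tilt and an end-tidal CO2 of 33–35 mmHg. Ease a flat, clear PDMS disk 5–10 mm under the dural margins and glue it to the dura to guard against adhesions.
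4. Inject through it, charting the sites against the vessels and rim. Add an unattached rigid polypropylene ring to restrain ingrowth, and close the scalp completely.
5. On return, align the chart, remeasure, and take the medial fields first. If a membrane under the disk clouds the whole view, remove it and renew the disk.
6. Before counting any site as lost, pursue its vessels to the rim, enlarge the opening laterally, refasten the disk, and test for fluorescence.

Tell the reviewers that medial placement has only qualitative support, with no established margin or assurance about central sites. Commit to updating both the offset and the accessible fraction from your first animals, and request reserves in case that fraction is below one.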